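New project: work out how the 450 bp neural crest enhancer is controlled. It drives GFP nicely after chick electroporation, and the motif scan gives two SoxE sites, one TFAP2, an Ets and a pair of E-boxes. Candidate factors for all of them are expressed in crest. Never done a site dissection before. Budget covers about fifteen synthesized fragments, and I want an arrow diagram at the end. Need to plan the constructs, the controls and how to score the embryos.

I'd mutate each site class first, keeping length and spacing intact.

1. Order eleven fragments: wild type, six single mutants, both SoxE sites, both E-boxes, all sites, and a neutral substitution. Change three or four core bases and rescan for new motifs. Reserve four for double mutants, independent mutations confirming hits, or block substitutions if nothing matters.
2. Electroporate at HH4 for cranial crest, using 1 to 2 µg/µl of matched preps. Include wild-type enhancer driving mCherry, a ubiquitous third color, and an empty-vector group.
3. At HH9 to HH10, score eight to ten well-electroporated embryos per construct, blind and at fixed exposure. Measure crest GFP relative to mCherry and note ectopic expression.
4. Before drawing arrows, mutate each required site together with seemingly unimportant ones, especially the E-boxes, which can bind Snail repressors. If GFP returns, draw that site blocking repression. How often this happens is unknown, but single mutants and knockdowns of its factor can't distinguish it from activation.
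5. Mutations identify sites, so each arrow also needs factor knockdown, scored before crest is lost, and CUT&RUN or ChIP to support direct binding.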